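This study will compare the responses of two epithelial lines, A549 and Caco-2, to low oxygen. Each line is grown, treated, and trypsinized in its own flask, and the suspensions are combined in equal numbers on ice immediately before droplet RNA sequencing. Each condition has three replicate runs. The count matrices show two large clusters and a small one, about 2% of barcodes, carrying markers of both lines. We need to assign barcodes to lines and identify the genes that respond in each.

We will take the expected doublet rate from the manufacturer's loading table, using the number of cells recovered in each run. That figure describes chance co-encapsulation, which is how cells from these two lines would come to share a droplet.

The table is inadequate when two cell types were neighbors in an epithelium. Junctions can survive digestion and sorting, and estimated rates can then approach 30%. A mixed cluster from such material needs a higher starting rate and comparison with a synthetic mixture of its parents. Our lines grew in separate flasks and met only at loading, so they shared no junctions. The standard workflow therefore applies.

1. We will process each run separately, removing empty droplets and barcodes with few genes or high mitochondrial content, and checking for ambient RNA.
2. We will normalize the counts, score cell cycle, cluster, and identify each line by its markers.
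3. We will run DoubletFinder at the loading-based rate, with pN = 0.25 and pK selected by a parameter sweep for that run.
4. We will calculate the expected share of cross-line barcodes as 2 × fA × fB × d, where fA and fB are the line fractions and d is the tabulated rate. For example, equal proportions and a 4% rate predict 2%.
5. We will exclude called doublets and the cross-line cluster. We will also inspect the usual count distributions, since pairs from a single line are hard to recognize by expression, although they do not confuse line assignment.
6. We will sum counts by line and replicate, then test low oxygen against control within each line, controlling the false discovery rate at 5%.

The report will give the expected rate and the number of excluded barcodes for every run. We will not inflate the rate, because doing so would risk discarding sound cells without improving the assignments.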